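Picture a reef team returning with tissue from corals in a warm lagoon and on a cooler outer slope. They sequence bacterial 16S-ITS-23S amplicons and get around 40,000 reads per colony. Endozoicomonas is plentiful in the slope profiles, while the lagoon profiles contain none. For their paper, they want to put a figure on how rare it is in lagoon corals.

A genus can make up a tenth or more of a sample and still leave no trace in long-amplicon data. Its DNA may amplify poorly, or its reads may be discarded or mislabelled.

You might want to divide three by 40,000. But the denominator also contains the organism's recovery relative to everything else, and nobody has measured that. As recovery approaches zero, your ceiling rises until it tells you nothing. And the slope corals? They show only that some strains can be detected in those samples.

So go back to the lagoon DNA and change the primers. Sequence a short 16S region, alongside known positives and extraction blanks. If Endozoicomonas stands clearly above the blanks, the original result was a false negative. If it doesn't, your ceiling is the short assay's validated limit, as a proportion of 16S copies. Without that test, say it was undetected and its abundance is unknown.

We don't know how common this failure is, and labs disagree. Mix known coral isolates, run your entire procedure, and see whether they all come back.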